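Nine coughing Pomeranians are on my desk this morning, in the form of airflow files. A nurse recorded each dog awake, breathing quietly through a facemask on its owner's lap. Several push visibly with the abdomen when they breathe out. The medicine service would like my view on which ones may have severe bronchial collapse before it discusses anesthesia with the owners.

Ordinarily I would look for a scooped flow-volume loop, but a badly affected dog may show no scoop. Such a dog can expel most of its air at once and let the remainder trickle out over roughly three quarters of expiration. The trickle contains so little volume that the loop barely shows it.

So I need time on the horizontal axis. I will check the zero and take five to ten steady breaths per dog, ending each expiration at the next sustained inspiration. On the flow-time plot, I will measure from the post-peak drop below 25% of peak flow to the end, then divide by expiratory time, Te. From the volume still to be exhaled, V(t), I will calculate 100 × ∫V(t)dt / (tidal volume × Te).

A median fraction above 0.14 or a median area of 31% or less earns a flag, provided the tail repeats and is neither a leak nor a resting pause. These cutoffs are provisional and need checking against blinded bronchoscopy here. I cannot declare the unflagged dogs free of collapse.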